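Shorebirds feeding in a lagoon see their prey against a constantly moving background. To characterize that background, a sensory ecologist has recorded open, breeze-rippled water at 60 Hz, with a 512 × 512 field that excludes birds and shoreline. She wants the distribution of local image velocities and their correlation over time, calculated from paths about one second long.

Widen the Kanade-Lucas-Tomasi window to about 129 × 129 pixels and restrict it to one pyramid level. The argument starts from what the tracker seeks, a displacement d minimizing

E(d) = Σ [I(p + d, t+1) − I(p, t)]²,

where I is brightness and p runs over the window.

**Window.** Ripples nearly repeat, so E can have several minima. They also deform, so the correct minimum is imperfect and a wrong one can compete. Shrinking the window for locality removes distinguishing information, and even the default 31-pixel width may hold too little. Across 129 pixels, a false match must fit many ripples simultaneously, which is less likely.

**Levels.** Each coarser level extends the search, admitting more wrong minima. One level keeps it local. This matters because a false jump enters variance squared and the fourth moment to the fourth power, while diluting temporal correlation.

**Threshold.** A deforming patch tracked forward and back seldom returns exactly. Permit about 8 pixels of discrepancy, since demanding 0.25 can remove most paths.

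**Seeding.** Features are short-lived, so select minimum-eigenvalue points mid-interval and follow them for 32 frames in both directions. Reseed on many frames until complete paths are plentiful.

**Velocity.** Form v(t) = x(t+1) − x(t) and remove the grand mean of all paths. Removing individual means forces each path's fluctuations to sum to zero, manufacturing long-lag anticorrelation.

This reasoning is plausible but does not fix the numbers, which were tuned qualitatively. Check widths of 31, 65 and 129 using overlays, isolated spikes and survival fractions. Narrow the window only if jumps stay equally scarce, and add levels only for motion the tracker cannot keep up with. Rigid synthetic textures omit deformation and cannot settle the matter.

The costs are slower computation, spatial averaging and dependence between overlapping windows. Retained paths tend to underrepresent variance and kurtosis, and they describe the image rather than the current.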